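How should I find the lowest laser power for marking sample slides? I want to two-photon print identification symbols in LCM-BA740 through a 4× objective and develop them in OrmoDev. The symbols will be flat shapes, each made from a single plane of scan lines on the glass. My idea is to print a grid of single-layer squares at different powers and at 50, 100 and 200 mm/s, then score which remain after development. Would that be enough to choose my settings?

Yes, that grid is the right test for your job.

Single layers give the wrong answer in this system when people use their height to decide how far apart to stack the layers of a tall part. The estimate can be about five times too wide, and the part then develops short, deformed or not at all, even with added power. Your symbols consist of one plane, so nothing gets stacked. For finding the minimum exposure that survives development, a single layer is the proper guide.

1. Clean and prepare a slide in the same way as the ones you will mark. Find the glass surface carefully, since a square written above it can float off however well it is exposed.
2. Give each speed its own row and increase the power along the row. Keep the line spacing and focus position the same as for the symbols, and include a few copies of each square.
3. Run your normal OrmoDev development, including the rinse and drying.
4. Inspect the grid under a microscope and score each square as complete, partial or missing. Only complete, attached squares count as survivors.
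5. For each speed, read off the lowest power at which all the copies survive. Expect that power to rise with speed, so don't carry the value for 50 mm/s over to 200 mm/s.
6. If a whole row washes away, extend it to higher power or use a slower scan. Those are the correct remedies for losing a single layer. If the jump from missing to complete is too coarse, fill it in with smaller power steps.

Pick the speed that suits your workload, set the power a little above its survival threshold, and print your symbols.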